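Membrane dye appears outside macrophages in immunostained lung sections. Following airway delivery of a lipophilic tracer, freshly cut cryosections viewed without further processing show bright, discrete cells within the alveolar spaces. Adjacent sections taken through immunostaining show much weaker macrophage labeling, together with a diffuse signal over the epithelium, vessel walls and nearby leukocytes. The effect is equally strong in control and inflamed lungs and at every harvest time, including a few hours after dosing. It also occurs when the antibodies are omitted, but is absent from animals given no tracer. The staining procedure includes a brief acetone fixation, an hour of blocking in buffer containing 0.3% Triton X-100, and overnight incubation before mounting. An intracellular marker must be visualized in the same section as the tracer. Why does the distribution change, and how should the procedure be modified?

The acetone and Triton are almost certainly extracting the dye and letting it redistribute. Lipophilic tracers sit in membranes without covalent attachment. Acetone dissolves those lipids, while Triton carries dye into neighboring structures, and the overnight incubation gives it time to spread. The discrete signal in untreated adjacent sections shows that this happens on the slide.

Replace acetone with 2 to 4% methanol-free formaldehyde for 10 minutes at room temperature, and remove Triton and Tween from every solution, including commercial diluents. Formaldehyde does not anchor the dye, so permeabilization must still be gentle. Start with digitonin at 10 to 50 µg/mL for 5 to 10 minutes, which targets cholesterol and leaves more of the membrane intact, and increase it if antibody access is poor. Saponin at 0.02 to 0.1% is an alternative, but generally needs to stay in the antibody solutions.

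Block in detergent-free serum or BSA, then try one to two hours with a directly conjugated antibody. Avoid alcohols, xylene and solvent-based mountants. Mount in PBS and image the same day, since even glycerol-based media can encourage leakage.

Before using valuable tissue, compare adjacent sections given no treatment, fixation alone, fixation plus each permeabilization condition, and the complete revised stain. Use identical exposures and choose the mildest condition that reveals the marker while leaving the epithelium dark. Try the antibody without detergent too, because sectioning and thawing open many cells sufficiently.

If no condition preserves both signals, image the tracer first, record the stage coordinates, then stain and reimage the same section. DAPI in both rounds lets you align the images. Use only the first image to assign tracer positivity, and put the marker in a well-separated channel. For future animals, consider a covalent label such as CellTrace Far Red or a lysine-fixable fluorescent dextran. Both tolerate permeabilization after aldehyde fixation, although you will need to recheck which cells they label.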